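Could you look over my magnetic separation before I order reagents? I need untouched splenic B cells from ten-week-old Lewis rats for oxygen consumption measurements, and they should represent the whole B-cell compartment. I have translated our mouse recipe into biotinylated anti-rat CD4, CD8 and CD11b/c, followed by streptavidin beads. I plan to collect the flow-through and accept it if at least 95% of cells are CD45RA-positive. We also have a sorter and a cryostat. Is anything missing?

The anti-CD4 in your cocktail will bind some of the cells you want. Mouse marginal zone (MZ) B cells lack CD4, but most rat MZ B cells have it, and nearly half stain about as strongly as helper T cells. Expect the magnet to take roughly half or more of this large subset. Follicular cells and CD4-low MZ cells would flow through and could easily pass your purity test.

Here is how I would proceed.

1. Replace anti-CD4 with anti-CD3 or anti-TCRαβ, and keep anti-CD11b/c for myeloid cells. This change matters most. If non-B cells remain, sort on a positive B-cell marker, keeping CD4 out of any dump channel.

2. Set up an MZ gate using CD45RA with bright HIS57, or high IgM with low IgD. Do not rely on CD1d, which is just as bright on macrophages and dendritic cells.

3. Try each cocktail antibody, including anti-CD8, on whole splenocytes. Inspect the MZ and follicular gates individually, and reject anything that labels either.

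4. Count both subsets before and after a pilot separation. Each absolute count is total live cells multiplied by that subset's fraction, and recovery is output count divided by input count. Much poorer MZ recovery means your oxygen readings will overrepresent follicular cells.

5. When checking for residual CD4 T cells, require CD3 or TCR staining. Otherwise you will score your rescued MZ cells as contaminants.

6. If the B-cell signal looks spurious, compare OX-35 with OX-38 under both MZ definitions, after excluding CD11b/c-positive and OX-62-positive cells. You can also co-stain a section for CD4 and HIS57. Expect CD4 mainly on B cells in the marginal zone, T cells around arterioles, and macrophages and monocytes in red pulp, with follicles mostly blank.

My estimate of the loss is inferred from staining, so let your own recovery counts settle it.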